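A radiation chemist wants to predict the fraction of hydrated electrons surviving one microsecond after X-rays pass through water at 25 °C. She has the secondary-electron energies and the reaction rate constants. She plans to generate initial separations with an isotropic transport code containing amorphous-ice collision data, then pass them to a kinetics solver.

**Which way will her prediction err?**

Survival will be too high. Ice elastic scattering is too weak for the liquid, so electrons settle too far away and recombine too rarely.

**What should she change?**

She should adopt liquid-derived elastic mean free paths, using σ = 1/(nλ) with n = 33.4 nm⁻³, and sample their matching angular distributions. Rescaling ice values cannot correct every energy.

**When can she trust the separations?**

Findings vary between laboratories, so she should first check both photoinjection distances below 2.5 eV and the radiolysis separation at 8–14 eV, about 7–8 nm root-mean-square.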